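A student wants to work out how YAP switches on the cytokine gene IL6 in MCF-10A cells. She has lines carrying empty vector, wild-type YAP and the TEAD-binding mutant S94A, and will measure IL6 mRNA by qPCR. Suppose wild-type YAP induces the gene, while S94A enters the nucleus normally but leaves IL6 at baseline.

**What would she have shown?** Only that the mutated region is needed. S94A also weakens YAP's association with serum response factor, so it cannot identify the partner.

**Would removing TEAD give the same result?** No. In MCF-10A cells overexpressing wild-type YAP, TEAD depletion increases IL6.

**How should she test the requirement?** She should compare TEAD1/3/4 shRNA with control shRNA, both with and without added wild-type YAP, and confirm that CYR61 and ANKRD1 fall. If YAP still induces IL6, she should not call the induction TEAD-dependent.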